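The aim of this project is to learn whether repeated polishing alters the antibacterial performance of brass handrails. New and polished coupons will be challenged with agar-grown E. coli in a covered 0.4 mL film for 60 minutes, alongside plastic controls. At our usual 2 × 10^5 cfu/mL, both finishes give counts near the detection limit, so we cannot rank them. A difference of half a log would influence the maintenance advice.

We will widen the measuring range by harvesting more agar plates into 1/500 nutrient broth. Both finishes will share each culture and the same exposure, since timing strongly affects killing and liquid pre-culture makes cells more tolerant.

Each coupon's reduction is R = log10(plastic count / brass count), using equally incubated controls. Planning assumes survivors = density × volume × 10^(−R), or 8,000 at 2 × 10^8 cfu/mL if R is 4.

Estimates of copper binding will not cap the inoculum, because on copper metal they can predict protection that fails to appear. However, findings are few and inconsistent between laboratories, and brass may behave differently. We will first expose both finishes to 10^7, 10^8 and 10^9 cfu/mL in parallel, using three independent cultures, and regress R on log10 density. Unless the slope's confidence interval excludes a half-log change over that span, conclusions will be density-specific. Complete kills count as lower bounds.

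Small inocula must survive equally in saline, fresh recovery broth and brass-exposed broth. Finishes will then be compared within runs, with the nonstandard inoculum disclosed.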